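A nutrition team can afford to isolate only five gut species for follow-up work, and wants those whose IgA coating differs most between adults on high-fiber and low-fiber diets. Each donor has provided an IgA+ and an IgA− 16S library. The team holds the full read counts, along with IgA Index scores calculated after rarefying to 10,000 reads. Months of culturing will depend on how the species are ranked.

Start from index = −(log pos − log neg) / (log pos + log neg), where pos and neg are relative abundances plus a pseudocount.

Suppose denoising removes a rare species from the shallower library. Subsampling cannot restore it, so only the pseudocount remains and the score leans toward the deeper fraction. This plausible but unconfirmed mechanism makes the error depend on r = log2(raw IgA+ reads / raw IgA− reads).

Therefore, record r, fit index ~ diet + r + batch, and test r's coefficient. Provided the diets overlap in r, rank species by adjusted diet effects, checking against the unadjusted order. Otherwise, resequence before choosing.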